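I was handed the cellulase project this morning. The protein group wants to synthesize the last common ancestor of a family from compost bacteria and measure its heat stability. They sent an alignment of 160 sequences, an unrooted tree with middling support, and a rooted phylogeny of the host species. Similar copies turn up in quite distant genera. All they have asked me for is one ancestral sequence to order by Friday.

That sequence depends on the root. The scattered relatives suggest heavy transfer, which would pull a reconciliation root tipward and give me the wrong ancestor. I'll use minimal ancestor deviation, finding where 2d(a,i)/d(i,j) − 1 has the lowest root mean square across pairs, for ancestor a and path length d. Then I'll reconcile and count transfers. Only at about 0.05 per leaf or fewer will I switch to parsimony's root, charging 1 per loss, 2 per duplication and 5 per transfer, since 3 roots worse. I'll check for badly uneven rates before reconstructing.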